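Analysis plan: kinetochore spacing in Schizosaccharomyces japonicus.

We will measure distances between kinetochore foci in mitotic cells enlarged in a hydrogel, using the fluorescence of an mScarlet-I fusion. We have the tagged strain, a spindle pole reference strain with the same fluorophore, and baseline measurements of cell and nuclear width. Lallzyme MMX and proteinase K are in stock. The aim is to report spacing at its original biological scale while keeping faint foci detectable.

These images arise when anchored proteins are cut enough to move apart with a swelling gel while their tags remain fluorescent. Both enzymes can contribute to that cutting. In S. pombe, Lallzyme's contaminating protease appears necessary when proteinase K is minimal, so inhibiting it to spare the tag can leave cells underexpanded. Dividing distances by the gel's expansion factor would then underestimate spacing. We will leave this protease active and protect the signal by other means.

1. We will fix for 10 minutes in 3.2% paraformaldehyde with 0.1% glutaraldehyde, then wash in PBS and twice in citrate/phosphate, pH 5.8, with 1.2 M sorbitol.
2. About 6 OD units will receive Lallzyme in 1 ml of that buffer for two hours at 30°C, with no inhibitor and no detergent before or during digestion. We will start at 100 mg/ml and confirm the dose for our lot.
3. Cells will be washed twice in PBS with 1.2 M sorbitol, anchored overnight in it with 0.1 mg/ml Acryloyl-X, and washed again.
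4. Gels will contain 0.05% fresh glutathione as a radical scavenger.
5. We will calibrate proteinase K on casein, reading Folin color at 660 nm against tyrosine standards. The nominal dose will equal 3 U/ml divided by the active fraction.
6. Digestion will last 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl, followed by swelling in water.

Support for the inhibitor effect is slim and may not transfer between species, so a pilot will include a PMSF control and a proteinase K titration. We will adopt the lowest dose that enlarges cells and nuclei evenly, about fivefold, and divide distances by that cellular factor. Hourglass cells will prompt better wall digestion and a new titration. Anaphase pole brightness will track losses after each step, with roughly half the signal expected to remain.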